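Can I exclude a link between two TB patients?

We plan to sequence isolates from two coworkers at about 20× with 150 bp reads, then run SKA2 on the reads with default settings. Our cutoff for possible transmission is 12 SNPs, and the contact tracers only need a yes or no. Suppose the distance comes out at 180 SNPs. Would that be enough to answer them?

Yes. At around 20×, SKA2's default minimum k-mer count of 5 drops most true SNPs, so a pair that looks close needs rebuilding with a lower count, typically 3, guided by `ska cov`. But that loss makes distances too small, and your pair would already be far beyond the cutoff. Recovering the missing SNPs could only move it further away, so the default run answers your question. With 180 SNPs against a limit of 12, tell the tracers that these isolates are not linked by recent transmission.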